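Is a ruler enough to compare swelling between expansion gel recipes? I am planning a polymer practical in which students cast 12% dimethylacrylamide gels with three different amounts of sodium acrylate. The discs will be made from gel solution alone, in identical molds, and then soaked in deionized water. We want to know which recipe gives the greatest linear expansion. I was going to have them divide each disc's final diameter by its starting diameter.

The change in a gel's diameter tells you how far the gel expanded, which is not always how far a structure inside it expanded. That matters when someone uses the gel's factor to work out a biological size. In certain cultured human cells, for example, hours of methacrolein anchoring followed by urea/SDS denaturation leave centrioles only about five times larger in an eightfold gel. People making that measurement should anchor for 7–10 minutes and confirm a known size.

Your discs contain only gel, and their swelling is the very thing you want to know. The ruler measures it directly, so your method is right.

1. Cast at least three discs per recipe, with the same thickness, polymerization time and temperature. Give each its own labeled dish.
2. Measure each disc before it touches water. Take two diameters at right angles and average them. Take the most care here, because half a millimeter is a much larger fraction of the starting diameter than of the final one.
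3. Add plenty of deionized water, in a dish wide enough that the swollen disc cannot reach the walls. Use the same water supply throughout, since dissolved salt reduces swelling.
4. Change the water every half hour or so until the diameter holds steady across two changes. Thin discs will get there sooner.
5. Drain the dish, let the disc lie flat without stretching it, and promptly measure two diameters again. Graph paper under the dish helps with fragile gels.
6. Divide the final diameter by the starting diameter for each disc, and report the mean and spread for each recipe.

There is no specimen to anchor and no embedded size to infer. Hand out the rulers and rank the recipes by their diameter ratios, as you planned.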